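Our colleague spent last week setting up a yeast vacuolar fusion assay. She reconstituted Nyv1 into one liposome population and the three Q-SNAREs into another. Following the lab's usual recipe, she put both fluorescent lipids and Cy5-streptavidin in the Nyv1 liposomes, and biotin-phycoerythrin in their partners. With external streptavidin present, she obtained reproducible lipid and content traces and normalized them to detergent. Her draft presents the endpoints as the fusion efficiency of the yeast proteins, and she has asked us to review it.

Publishing these endpoints could credit the SNAREs with an efficiency that partly reflects where the probes were placed. Lipid signals from vacuolar SNAREs can change when the other population is labeled. For content signals, the evidence is limited to neuronal SNAREs and one probe pair, so she must check her own system. Reproducibility and leakage protection cannot settle this.

1. Make four batches. One Nyv1 batch and one Q-SNARE batch receive Cy5-streptavidin and 1.5 mol% each of Marina Blue-PE and NBD-PE. Another batch of each receives biotin-phycoerythrin.
2. Begin symmetrically, for example with 1:600 protein:lipid, 0.25 mM lipid per population and 4 µM of each content probe at loading. Excess Cy5-streptavidin may widen content differences.
3. Verify that corresponding batches match in size, lipid concentration, incorporated protein and spectra with and without detergent. Otherwise, a poor batch could masquerade as a labeling effect.
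4. Most importantly, run both complementary pairs side by side in every condition, across independent preparations. Keep 5 µM unlabeled streptavidin outside, omitting it for the content detergent calibration.
5. Include an efficient reference reaction if available. Neuronal SNAREs with Munc18-1, Munc13-1, NSF and αSNAP should be nearly symmetric.
6. Calibrate both membrane types at several dye densities. Calculate E = 1 − F/F₀ from dilution-corrected donor intensities before (F) and after (F₀) detergent. One equal-sized fusion round from density x gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), roughly 15–20% here.
7. Titrate each content probe against the other. Expect Cy5-streptavidin to saturate near 1:1, while phycoerythrin may still add signal at fourfold excess.

The revised draft should show the orientations separately. A difference beyond preparation variability suggests lipid transfer or uneven participation, and then neither endpoint nor their average qualifies as fusion efficiency. No general correction factor exists. Agreement, together with content mixing and calibration, would support her interpretation.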